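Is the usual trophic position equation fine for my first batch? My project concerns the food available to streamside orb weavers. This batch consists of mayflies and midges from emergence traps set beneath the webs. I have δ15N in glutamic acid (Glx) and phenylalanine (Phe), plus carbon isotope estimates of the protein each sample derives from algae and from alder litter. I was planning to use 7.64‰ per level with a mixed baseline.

Yes, go ahead. That constant becomes a problem when the tissue comes from a spider, whose own step appears to widen Glx−Phe by roughly 1.9‰. The usual equation then reads about three quarters of a level low. Your vials hold insects trapped as they left the water, and what might later have eaten them has no bearing on their isotopes.

For each sample, take its algal protein fraction, f, and work out the producer value as β = 3.4f − 8.4(1 − f). The alder share is terrestrial even though it was eaten underwater. Then calculate:

TP = 1 + (δ15N_Glx − δ15N_Phe − β)/7.64

Spend your effort on f, since being off by 0.1 changes the answer by about 0.15. Your error bars should cover that and analytical precision, plus standard deviations of 0.6‰ for enrichment, 0.9‰ for the algal baseline and 1.6‰ for the plant baseline.

If some midges come out above 2, leave them there. Omnivory and feeding on microbes add real trophic steps.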